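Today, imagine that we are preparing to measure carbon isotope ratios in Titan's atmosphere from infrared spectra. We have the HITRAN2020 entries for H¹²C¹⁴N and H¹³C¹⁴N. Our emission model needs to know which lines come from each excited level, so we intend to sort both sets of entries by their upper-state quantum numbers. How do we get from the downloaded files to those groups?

You might expect one sorting command to do it. But remember where upper J comes from. It is lower J minus one for P, unchanged for Q and plus one for R. For H¹²C¹⁴N in HITRAN2020, that letter is wrong on about forty percent of fully assigned lines, strong and weak alike. Sort the file as it stands and you put different rotational levels in one group. A blanket swap won't help, because most letters are right and the errors run both ways.

Fortunately, each line still has its original position, intensity and lower state, and we can recognise it by those.

Start with the reference attached to each line. Nearly all lead to the 2014 ExoMol list. Put incompletely assigned lines to one side, and bring the two lists to a common temperature and abundance convention. Now look for the source line with the same lower-state assignment, a wavenumber within 0.005 cm⁻¹ and an intensity within a factor of two. Keep branch, upper J and upper parity out of that search. If the source gives another upper J, change the branch to agree. If nothing matches, flag the line. Then group on the corrected labels, without any wavenumber window, so that real disagreements stay visible.

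What about carbon-13? The fault is established for the main isotopologue, and we can't assume that the rarer one either shares it or escapes it. So draw a random sample of its lines with empirical positions. Add each wavenumber to its lower energy and compare the sum with a trusted energy for the labelled upper state. Neighbouring levels are roughly 3J cm⁻¹ apart. A sum landing on a neighbour points to a wrong upper J, which could come from the database or your own parser, so inspect both. If the energies agree, use the labels directly.

For Titan, then, we repair the carbon-12 file outright and test the carbon-13 file before sorting it.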